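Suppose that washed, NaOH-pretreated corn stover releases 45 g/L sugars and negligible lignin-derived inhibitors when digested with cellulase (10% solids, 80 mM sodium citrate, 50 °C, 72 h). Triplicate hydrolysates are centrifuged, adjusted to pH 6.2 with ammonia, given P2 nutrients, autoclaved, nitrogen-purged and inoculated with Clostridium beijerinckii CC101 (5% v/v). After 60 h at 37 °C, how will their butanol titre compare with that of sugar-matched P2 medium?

Butanol yield depends first on how much sugar reaches the cells. Centrifugation leaves some liquor in the solids without changing its concentration, and dilution by nutrients and inoculum can be matched in the control. Autoclaving sugars with ammonia and yeast extract forms some Maillard products, but at pH 6.2 the loss should be modest. The xylose share is fermented more slowly than glucose, which matters little if the control matches composition as well as total sugar.

The liquor also carries the digestion buffer. Washing came before citrate was added, and neither centrifugation nor autoclaving removes it, so the cells meet roughly 70 to 75 mM citrate, with its sodium and the ammonium used for neutralization. Little citric acid is undissociated at pH 6.2, so classical weak-acid stress is initially small. Chelation is more serious. P2 supplies under 1 mM magnesium and only tens of micromolar iron and manganese, leaving citrate in roughly hundredfold excess. Stover minerals are unlikely to close that gap. Growth needs free magnesium, and the fermentation depends on iron-sulfur proteins. The salt adds further stress. A few millimolar citrate would be unimportant, but this concentration is likely to restrict growth.

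Sugar that is consumed first becomes cells, acetate and butyrate, with acids later reassimilated as solvents form. Strong citrate buffering opposes the pH fall that favours this switch. Carbon can therefore remain as either unused sugar or acids. Evaporation of butanol at 37 °C should be small and similar in both media.

The hydrolysates will most likely give substantially less butanol than the P2 control, which should reach roughly 9 to 11 g/L, despite their lack of lignin-derived inhibitors. The size of the shortfall needs measuring. Adding the same citrate to a P2 control would isolate the cause, and digesting in about 20 to 30 mM citrate, or under pH control without buffer, should recover much of the titre.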